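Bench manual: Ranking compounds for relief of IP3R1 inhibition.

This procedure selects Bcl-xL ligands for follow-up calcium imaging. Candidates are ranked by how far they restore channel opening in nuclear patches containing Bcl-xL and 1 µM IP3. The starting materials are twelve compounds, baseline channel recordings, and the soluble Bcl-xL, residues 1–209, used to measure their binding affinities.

1. Prepare Bcl-xL 1–233 for this screen. The binding stock lacks its anchor and may give compounds no inhibition to reverse, even though anchorless Bcl-2 inhibits.
2. Verify the tail by intact mass, because gels can miss bacterial clipping.
3. Require nanomolar inhibition of Bax-driven liposome leakage, because well-folded protein can still be inactive.
4. Compare both constructs with vehicle in patches, since evidence for the anchor requirement is limited. Rank compounds only against a preparation that clearly lowers opening, or effective candidates could all look useless.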